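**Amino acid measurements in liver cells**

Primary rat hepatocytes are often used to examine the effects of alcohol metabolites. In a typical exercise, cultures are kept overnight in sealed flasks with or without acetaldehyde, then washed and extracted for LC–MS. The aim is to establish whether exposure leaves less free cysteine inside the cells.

A hasty analysis using N-ethylmaleimide could wrongly report no change. Acetaldehyde binds cysteine reversibly, and capping can release and count that bound pool. Extract in plain 80% methanol instead, and measure 1DC and 3GC, the permanent products of cysteine reacting with triose phosphates inside cells. Normalise to cell volume and labelled standards, then compare with untreated cultures. Lower values suggest less free cysteine, provided that measured triose phosphates and conjugate export are unchanged. This relative readout is not established for hepatocytes or acetaldehyde, so first check that it follows changes in cysteine supply.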